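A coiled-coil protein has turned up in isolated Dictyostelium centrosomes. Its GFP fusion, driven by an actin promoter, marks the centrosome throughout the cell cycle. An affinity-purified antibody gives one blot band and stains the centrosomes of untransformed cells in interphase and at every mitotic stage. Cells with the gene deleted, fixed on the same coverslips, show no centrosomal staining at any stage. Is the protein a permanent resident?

Begin with what produces the stained spot. At any stage s, the intensity above background is

I(s) = aP(s) + bX(s),

where P is the amount of target at the centrosome, X is any other centrosomal protein that the antibody binds, and a and b are detection efficiencies.

Trouble arises when X is a permanent component, perhaps hidden within the same blot band. Then I stays positive even when P falls to zero. An overexpressed fusion can linger for its own reasons, so the two methods may agree and both be wrong. Timing would then have to come from filming a fusion made at the endogenous locus.

Here, however, the deletion strain measures the second term directly. In those cells P is zero, so I(s) = bX(s), and no staining is detectable at any stage. The expression for untransformed cells therefore reduces to I(s) ≈ aP(s), with the protein at its native level.

Read the staining as usual. Score centrosomes by stage, give the cell numbers, show the deletion control, and report that the protein is centrosomal throughout the cycle.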